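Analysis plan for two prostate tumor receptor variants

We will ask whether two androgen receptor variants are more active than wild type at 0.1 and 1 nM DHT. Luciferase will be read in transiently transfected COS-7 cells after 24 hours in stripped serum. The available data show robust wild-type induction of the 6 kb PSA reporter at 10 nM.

A quick verdict of "no difference" could merely compare uninduced baselines. Despite high receptor affinity, PSA may barely respond until DHT exceeds 1 nM. Because evidence across laboratories is mixed, the analyst must first check wild-type curves for PSA and a tandem-response-element reporter at 0, 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, fitting Hill slopes freely. Low-dose comparisons will use the tandem reporter if it responds as expected. PSA will provide confirmation at doses that induce it. Doses where no receptor responds will be reported as uninformative about hormone sensitivity.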